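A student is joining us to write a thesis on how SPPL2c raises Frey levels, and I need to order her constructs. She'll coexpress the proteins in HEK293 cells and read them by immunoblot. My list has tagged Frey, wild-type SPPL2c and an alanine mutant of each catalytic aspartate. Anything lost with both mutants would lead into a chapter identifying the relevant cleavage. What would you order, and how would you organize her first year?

Add an inactive SPPL2c that keeps both aspartates, by mutating the PAL motif in transmembrane segment nine. That construct changes the direction of the thesis. On coexpression, neither aspartate mutant raises Frey, but a PAL mutant does, despite failing to cleave a known substrate. The aspartate substitutions weaken Frey binding as well as stopping catalysis. With your current list, she would go searching for a cleavage that the increase does not require.

I would organize the work this way.

1. Complete the panel. Besides your constructs and the PAL mutant, she needs empty vector and a known SPPL2c substrate. For binding controls, get an active mutant altered near an aspartate and a related ER protease, such as signal peptide peptidase. Give all the proteases the same tag.

2. Adjust DNA amounts until the SPPL2c variants reach similar protein levels, keeping total DNA constant with vector.

3. Blot Frey and the known substrate across vector, wild type, the aspartate mutants and the PAL mutant in independent transfections. The substrate blot must show that her particular PAL substitution is inactive.

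4. Read the two blots together. Frey rising with an inactive mutant means that the rise should not be assigned to proteolysis. If every mutant unexpectedly fails, she should establish that they still bind Frey before entertaining cleavage.

5. Compare binding by co-immunoprecipitation with the two controls, allowing for the different amounts of Frey in the inputs.

6. Move on to Frey turnover and to mapping the interaction. The proteins also associate at natural levels in tissue, so that is worth her time, though she should present the mutant comparisons as overexpression results.

Order the expanded panel, and replace the cleavage chapter with one on binding and Frey stability.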